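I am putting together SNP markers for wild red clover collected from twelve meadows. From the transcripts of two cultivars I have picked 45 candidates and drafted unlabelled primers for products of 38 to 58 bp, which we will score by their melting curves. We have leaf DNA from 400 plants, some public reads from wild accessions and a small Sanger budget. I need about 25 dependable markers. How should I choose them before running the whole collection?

In products this short, nearly every base lies under a primer, and so will most variants that your cultivars did not reveal. A chromosome that mismatches a primer can enter amplification late and remain underrepresented. A heterozygous plant then melts more like a homozygote for its well-matched allele. Choosing markers only for strong amplification and good separation would miss this.

1. Map the wild reads to your candidates and position both primers on invariant sequence. Give the 5' ends the same scrutiny as the rest. Although the primer overwrites a variant there, it must first bind the plant's own DNA. Hold surplus candidates in reserve.
2. Run two plants from each meadow, viewing the curves in both normalised and derivative form.
3. Look for a single heterozygote pattern alongside one or two homozygote patterns. Homozygotes generally differ by 0.6 to 2 °C, but may coincide at A/T and G/C SNPs. Above all, flag markers with a second heterozygote pattern, particularly one close to a homozygote.
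4. Amplify the flagged plants again to exclude pipetting mistakes, and assign no genotype where the oddity returns.
5. For each such marker, take an atypical heterozygote, a typical one and a homozygote. Sequence about 500 bp centred on the SNP with primers set farther out, and check both assay binding sites. The original product has already lost that information.
6. Where a site is polymorphic, bring in a reserve. If you cannot spare the locus, score it by sequencing or redesign and retest it.
7. Replicate the finalists and sequence plants from each curve class, including seeming homozygotes, which could conceal complete dropout. Do this again when you add populations.

The case for 5' effects is thin, and the unequal amplification is inferred. Primer length, mismatch type and annealing temperature probably all matter, and 3' mismatches should be worse. Comparing your calls with the Sanger genotypes will show which assays deserve trust.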